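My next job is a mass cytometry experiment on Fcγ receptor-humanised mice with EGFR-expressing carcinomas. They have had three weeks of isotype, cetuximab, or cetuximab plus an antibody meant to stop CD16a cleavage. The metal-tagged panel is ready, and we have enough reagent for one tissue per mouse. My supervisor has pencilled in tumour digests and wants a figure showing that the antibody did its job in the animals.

Staining the digests is the usual choice, but tumour NK cells and macrophages can show lower CD16a under an effective combination, probably because synthesis and internalisation also set surface levels. Metal tags cannot separate those processes from cleavage. I will use the reagent on blood, with a non-competing CD16 clone, and define NK cells without CD16. For each mouse, I need 100 × CD16a⁺ NK cells / all NK cells. Cetuximab must first lower this relative to isotype, which needs checking in our model. A higher value with the combination then shows protection.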